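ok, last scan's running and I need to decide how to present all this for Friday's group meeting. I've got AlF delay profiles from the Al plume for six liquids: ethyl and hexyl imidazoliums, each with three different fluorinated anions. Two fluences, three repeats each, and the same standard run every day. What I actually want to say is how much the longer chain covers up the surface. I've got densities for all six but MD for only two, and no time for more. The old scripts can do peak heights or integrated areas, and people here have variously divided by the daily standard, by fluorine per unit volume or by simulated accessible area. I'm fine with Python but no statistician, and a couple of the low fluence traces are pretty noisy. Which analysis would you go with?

I'd use integrated areas and show the hexyl/ethyl yield ratio for each anion, corrected for fluorine per unit volume. Pairing largely cancels the anion's reactivity, and the correction removes simple dilution by the longer chain. Anions can differ tenfold in yield at similar fluorine exposure, so dividing by simulated area won't put them on a common scale.

1. Subtract the pre-signal baseline and integrate every trace over the same window. Areas tolerate noise better than peak heights. Overlay the scaled profiles too, since differing shapes would call for a density-to-flux correction.
2. Divide each area by that day's standard, at matching fluence if available.
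3. Divide by fluorine concentration, which is density times fluorines per ion pair over molar mass.
4. Average the three repeats and take hexyl over ethyl, keeping the fluences separate. For error bars, add the two fractional standard errors in quadrature and multiply by the ratio.
5. Plot ratio against anion, with one symbol per fluence and a line at 1.

A ratio of 0.6 then reads as "40% less AlF than dilution alone predicts, consistent with the chains covering the anions." It isn't an absolute coverage, because ethyl shields a little too and Al probably penetrates the chains, so even a ratio near 1 doesn't rule out covering. For a very weak producer such as triflate, flag that the ratio may mostly reflect chemistry.

Lead with high fluence if the two agree, and keep the noisy points with their wider bars. If high fluence sits consistently nearer 1, greater penetration is one possible reason. Save the MD for a backup slide as a qualitative comparison for those two liquids.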